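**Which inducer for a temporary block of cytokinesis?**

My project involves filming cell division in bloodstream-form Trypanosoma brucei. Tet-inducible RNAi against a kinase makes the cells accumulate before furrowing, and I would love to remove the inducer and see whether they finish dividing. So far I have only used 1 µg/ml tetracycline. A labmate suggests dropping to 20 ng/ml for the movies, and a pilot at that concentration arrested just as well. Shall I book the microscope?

Do a doxycycline titration first, centred on 0.3 ng/ml. Your pilot shows that 20 ng/ml tetracycline is enough, but says nothing about how much of it is surplus. A sensitive line can arrest at about a tenth of that. Any surplus adds to carryover, so you could spend days filming cells whose kinase is still being silenced.

Make up medium with tetracycline-free serum and compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with your standard induction. Repeat on separate days, and adopt the lowest concentration whose growth curve always matches the standard. If the lowest dose still arrests fully, extend the series downward.

Doxycycline may seem an odd choice, being the more stable drug and the tighter binder. At a few hundred picograms per ml, however, it washes out sufficiently for growth to return, and it reportedly behaves more consistently than low-dose tetracycline. The support is limited to VSG knockdown, so verify it for your kinase.

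Then rehearse the release. Pellet, wash in 20 ml, resuspend without inducer, and track counts and mRNA for at least three days. Recovery may lag by a day or so, which matters for your booking.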